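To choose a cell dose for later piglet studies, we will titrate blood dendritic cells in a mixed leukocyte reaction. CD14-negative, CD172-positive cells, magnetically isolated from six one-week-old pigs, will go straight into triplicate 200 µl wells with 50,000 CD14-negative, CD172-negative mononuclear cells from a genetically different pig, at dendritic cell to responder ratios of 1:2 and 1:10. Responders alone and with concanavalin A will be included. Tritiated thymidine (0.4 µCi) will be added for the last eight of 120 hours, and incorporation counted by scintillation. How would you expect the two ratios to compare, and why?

Dendritic cells display foreign MHC and costimulatory molecules to alloreactive T cells, which then divide and incorporate thymidine. The 1:2 wells contain 25,000 stimulators and the 1:10 wells 5,000. Although the stimulators are not irradiated, blood dendritic cells divide very little and many die over five days, so their own uptake should be negligible beside that of expanding T cell clones.

I would expect higher counts at 1:2, because more responders will meet a stimulator early and repeatedly. The difference will probably be less than fivefold, since the alloreactive pool is limited. Both ratios should exceed responders alone, with concanavalin A confirming that the responders can proliferate.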